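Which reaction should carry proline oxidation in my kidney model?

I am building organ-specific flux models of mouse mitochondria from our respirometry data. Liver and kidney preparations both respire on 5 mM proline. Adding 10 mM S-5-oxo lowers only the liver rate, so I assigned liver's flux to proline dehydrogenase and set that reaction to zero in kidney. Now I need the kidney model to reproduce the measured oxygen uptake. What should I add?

Most people would run a gap-filling search for another pathway, but that would build on an unsupported zero. Mouse kidney respiration barely responds to 10 mM S-5-oxo even with proline dehydrogenase active, and success in liver does not validate the drug elsewhere. Restore the reaction. Then request kidney traces with 2, 5 and 10 mM tetrahydro-2-furoic acid (THFA), which inhibits in both organs, keeping proline at 5 mM. Evidence for this tissue difference is limited, so request a direct enzyme assay too. If THFA suppresses both readouts, keep the flux on proline dehydrogenase.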